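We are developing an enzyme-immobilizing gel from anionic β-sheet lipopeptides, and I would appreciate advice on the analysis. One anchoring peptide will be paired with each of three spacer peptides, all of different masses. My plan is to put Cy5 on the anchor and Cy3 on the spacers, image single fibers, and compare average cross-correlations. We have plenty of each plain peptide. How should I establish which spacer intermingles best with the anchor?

Rank the spacers using your plain peptides, by circular dichroism (CD) and hydrogen/deuterium exchange. In fibers of cationic C16 peptide amphiphiles, reversing which monomer bears Cy3 and which bears Cy5 alters the average cross-correlation and its distribution, even with just 5 mol% labeled. Whether that extends to your anionic family isn't established, so keeping Cy5 on the anchor cannot be presumed to make the comparison fair.

1. Combine anchor and spacer before assembly, over a range of compositions at one total concentration, such as 40 µM. Include each peptide alone and let everything assemble fully.

2. Read CD near 220 nm. Multiply each pure signal by that peptide's mole fraction and add the two. A mixture that clearly misses this value is likely to be mixed. One that matches could be segregated into separate fibers or into segments of shared ones. A match tells you little if the pure signals are alike.

3. Prepare concentrated equimolar co-assemblies and pure fibers, then dilute them into D2O. A 100-fold dilution from 4 mM is a workable recipe. Verify that your fibers survive it.

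4. Use mass spectrometry to track the fully deuterated fraction of each peptide from minutes to days. Look for anchor and spacer kinetics that draw together compared with their pure fibers, which suggests mixing. Slowing alone also occurs in segmented fibers.

5. If CD leaves segregated pairs tied and your anchor is the fast exchanger, place the pair that slows it more as the less segregated. The resulting order is a qualitative inference.

6. Should you also want an order from images, label every pair in both directions and process several independent preparations in parallel. The assignment matters if preparation means differ clearly more between directions than among repeats.

Take forward the spacer favored by CD and exchange, and let microscopy show whether it shares fibers with the anchor.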